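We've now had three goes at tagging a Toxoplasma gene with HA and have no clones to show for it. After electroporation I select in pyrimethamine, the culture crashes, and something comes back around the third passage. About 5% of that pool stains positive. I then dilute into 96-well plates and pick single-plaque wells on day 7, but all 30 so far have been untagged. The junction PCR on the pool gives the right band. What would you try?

I'd enrich the pool and screen more clones before transfecting again. At 5% positive, you'd miss with 30 clones about one time in five, and the staining and junction PCR suggest the tagging worked.

Tagged parasites may also grow slowly, so day 7 picking could favour untagged ones. Stain your earliest pool alongside the current one. If the positive fraction is falling, clone from the earliest stock and keep checking wells until days 10 to 14, including the small plaques.

To enrich, seed about 10 viable parasites per well, stain a replica plate for HA, and subclone the richest well straight away. Alternatively, screen around 100 single clones, which should give about five positives. Include the pool as a staining control and confirm hits by PCR for both junctions and loss of the untagged locus.

If positives are scarce but stable, random integration of the DHFR cassette is the likely cause. Use a Δku80 parent if you aren't already, with a Cas9 cut near the stop codon and a donor that destroys the guide site. Sorting for fluorescent Cas9 at 24 to 48 hours helps too.

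If positives keep disappearing, the tag or replacement 3' UTR probably impairs the gene. Keep the native UTR or tag elsewhere, avoiding any signal peptide or C-terminal targeting motif.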